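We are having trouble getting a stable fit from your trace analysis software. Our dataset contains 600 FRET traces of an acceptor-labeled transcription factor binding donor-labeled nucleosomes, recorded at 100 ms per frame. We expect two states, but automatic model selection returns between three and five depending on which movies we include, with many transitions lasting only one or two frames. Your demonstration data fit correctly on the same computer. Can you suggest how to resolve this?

The extra states most likely come from fitting brief artifacts or differences between movies. Since the demonstration data fit correctly, your installation is probably fine. Start by fixing the model at two states, running about ten initializations, and fitting each movie separately. Then inspect both channels for 20 or so of the short events.

If they fall between the main levels during transitions, they are probably frame averaging and need no state of their own. Drops to zero FRET within binding events suggest acceptor blinking, which mimics dissociation and usually improves with fresh oxygen scavenger and 2 mM aged Trolox. If both channels go dark, mask those frames as donor blinks. Also trim traces at donor bleaching and exclude those with multiple donors.

If the FRET levels shift between movies, correct background and donor leakage for each before pooling, or let the levels vary by trace.

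Clean anticorrelated spikes may be real binding that 100 ms frames barely resolve. Record at 20 to 30 ms and two laser powers, since true kinetics should not depend on power. Avoid simply deleting short events, which biases the rates.

Keep two states if the rates agree across movies and the dwell times are roughly single exponential. Add a third only if it recurs in independent datasets, as nucleosome unwrapping or a second binding mode could produce one.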